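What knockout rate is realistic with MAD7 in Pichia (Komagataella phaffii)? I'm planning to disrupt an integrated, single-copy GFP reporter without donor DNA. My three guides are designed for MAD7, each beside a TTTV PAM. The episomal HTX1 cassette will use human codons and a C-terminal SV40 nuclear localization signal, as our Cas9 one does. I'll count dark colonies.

Best answer. Most people would ask about the different PAM requirement, but your T-rich sites already meet it.

Look instead at what you left unchanged when switching enzymes. An attachment can be dependable on one protein and poor on its replacement, so past success makes a bad forecast.

For you that attachment is SV40. Despite working with Cas9, it usually leaves MAD7 close to inactive in this host. Expect few dark colonies or none, which would make all three guides look like duds.

Swap it for the K. phaffii Set7 signal, fused in frame. Why this helps is unknown, and the gene matters too: human-codon versions with Set7 range from about 20% to 90% at GUT1. Copy a sequence validated with Set7 base for base, with vendor optimization switched off. Pilot on GUT1, scoring 40–70 colonies on glycerol and sequencing several. With a good pairing and a working guide, around 70% is a reasonable hope for a reporter.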